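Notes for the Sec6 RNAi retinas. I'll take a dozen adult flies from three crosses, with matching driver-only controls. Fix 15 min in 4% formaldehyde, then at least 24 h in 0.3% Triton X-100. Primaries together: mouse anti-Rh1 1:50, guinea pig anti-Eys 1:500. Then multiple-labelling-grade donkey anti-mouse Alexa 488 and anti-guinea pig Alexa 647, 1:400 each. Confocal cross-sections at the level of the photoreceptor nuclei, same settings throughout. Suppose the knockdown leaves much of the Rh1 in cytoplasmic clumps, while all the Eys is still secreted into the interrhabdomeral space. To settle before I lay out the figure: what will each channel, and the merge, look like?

The thing that would spoil this figure is false Eys signal in the Rh1 clumps, suggesting that both cargoes are trapped. That would require the anti-guinea pig secondary to bind mouse IgG appreciably, or the Eys primary to recognise Rh1. Multiple-labelling secondaries are cross-adsorbed to prevent the former, and the two antigens are unrelated. Alexa 488 and 647 are also too far apart for meaningful bleed-through, so I wouldn't expect false colocalisation.

Routine immunofluorescence also assumes fairly transparent tissue with accessible epitopes, and adult retina departs from this in two ways. Its screening pigment fluoresces and absorbs light, but your day or more in Triton should leach out most of the troublesome red pigment. Any remainder will lie mainly in the pigment cells around each ommatidium and is unlikely to resemble bright photoreceptor clumps. In addition, rhabdomeres are tightly packed microvilli that antibodies penetrate poorly in whole mounts, so Rh1 can appear as a basal crescent or rim even in controls. That limits measurement of the rhabdomeric fraction, but the cytoplasm and interrhabdomeral space remain accessible, so your comparison holds.

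In the control 488 channel, expect six Rh1-positive ovals or crescents in the R1–R6 trapezoid, with R7 unlabelled and only a few cytoplasmic puncta. In the knockdown, expect bright clumps in the R1–R6 cell bodies, outside the nuclei, with weaker and possibly smaller rhabdomeres. The 647 channel should show Eys as a branched central patch between the rhabdomeres in both genotypes, perhaps altered in outline if the rhabdomeres are misshapen, with dark cell bodies.

With Rh1 in green and Eys in magenta, the knockdown merge will show green clumps around a separate magenta centre. Any white should be confined to thin edges where rhabdomeres meet the space. Two genotype rows with Rh1, Eys and merge columns will show this clearly.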